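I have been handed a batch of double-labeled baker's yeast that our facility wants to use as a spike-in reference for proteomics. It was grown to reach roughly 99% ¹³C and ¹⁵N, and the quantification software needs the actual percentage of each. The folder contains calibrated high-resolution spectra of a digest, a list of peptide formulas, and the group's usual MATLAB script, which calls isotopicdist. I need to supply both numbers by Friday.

Before fitting anything, I must establish that my simulated masses are right. I will generate them with emass, which calculates centroids directly, and test it against arithmetic. At 100% labeling, a peptide should weigh its unlabeled monoisotopic mass plus 1.0033548 Da for every carbon and 0.9970349 Da for every nitrogen. I want agreement comfortably inside 1 ppm. At 99%, I will also verify that the pattern's mean equals the total of the abundance-weighted atomic masses.

Changing two abundances in our script would be quicker. However, isotopicdist used that way near full enrichment can be more than 5 ppm out for peptides and more than 15 ppm out for whole proteins, and I could easily blame the spectrometer. There is little evidence on how consistent that error is, so I can put our script through the same test, but I cannot trust a constant offset or a wider Fourier window to repair it.

Next I will lay the verified peaks over the data. I need agreement within 1 ppm because less carbon label and more nitrogen label can leave the envelope almost unchanged. The main clue is the 6.3 mDa gap between their shifts, which a 2–5 ppm allowance would blur. If our spectra are not that accurate, I will get one enrichment measured independently and fit the remaining one.

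Then I will choose large peptides with strong signals, since short ones say little about nitrogen and faint ones can settle on false answers. I will scan both percentages, narrowing to increments of 0.1 point. For each pair, I will set both tallest peaks to 100, match within 1 ppm, enter zero wherever a predicted peak has no partner, and compute RMSE = √mean[(simulated − observed)²].

I will believe the lowest score if it lies in a tight well, under about 10 and clear of the grid edges. If no simulation covers the envelope's width or light tail, the yeast may be unevenly labeled, and I will supply a range.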